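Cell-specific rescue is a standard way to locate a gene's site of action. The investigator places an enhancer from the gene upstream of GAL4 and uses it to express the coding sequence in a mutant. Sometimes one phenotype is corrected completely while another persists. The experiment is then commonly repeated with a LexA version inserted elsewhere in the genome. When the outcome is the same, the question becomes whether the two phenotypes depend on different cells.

Before invoking other cells, test each driver without an effector in otherwise normal animals, at the rescue copy number. Score every phenotype against background-matched animals lacking the driver. An enhancer fragment can itself disrupt one trait, concealing its rescue while another recovers fully. Changing activator and insertion site retains that fragment, so the artifact can repeat. If the drivers alone produce the defect, repeat the rescue without the fragment, using an unrelated enhancer that covers the candidate cells and is harmless alone. How often such interference occurs is unknown.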